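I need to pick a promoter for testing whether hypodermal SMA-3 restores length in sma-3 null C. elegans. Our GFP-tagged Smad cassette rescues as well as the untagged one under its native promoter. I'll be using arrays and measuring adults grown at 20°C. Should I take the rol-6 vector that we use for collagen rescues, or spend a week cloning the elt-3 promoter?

A tag can cripple a Smad, but the native-promoter rescue clears ours.

What gives me pause is that the convenient option earned its reputation on a different task. Expression adequate for a building material, which is deposited and stays put, needn't sustain a signal. With rol-6 I'd get a wave of SMA-3 around each molt and perhaps too little otherwise. The mechanism is speculative, but this promoter can leave sma-3 mutants no longer than their siblings, even at a higher dose. Saving a week could cost me a real site of action.

I'll clone elt-3, and regard a gain of around a fifth as a reasonable outcome. The ranking is provisional, with mixed results from other groups, so I'll put the same cassette in the rol-6 vector as a check. Each gets several lines, measured against siblings at 96 hours and again near 120.

If either comes up empty, I'll co-inject it with myo-2 and marg-1 constructs and ask whether it improves on that pharyngeal rescue. Until then I won't record the hypodermis as negative.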